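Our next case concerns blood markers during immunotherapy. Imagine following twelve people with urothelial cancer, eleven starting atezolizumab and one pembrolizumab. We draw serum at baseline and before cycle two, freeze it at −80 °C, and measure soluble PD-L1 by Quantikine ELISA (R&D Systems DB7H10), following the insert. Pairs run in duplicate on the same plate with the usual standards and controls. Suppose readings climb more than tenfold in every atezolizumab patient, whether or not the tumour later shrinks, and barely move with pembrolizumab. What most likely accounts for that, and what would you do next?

A sandwich ELISA signals when something bridges two antibodies, so we can detect drug-bound PD-L1 if their epitopes remain accessible. Could atezolizumab itself form that bridge? It would need to engage both reagents, yet it resembles ordinary IgG, already present in great excess at baseline, so we can set that aside.

Most likely, atezolizumab binds soluble PD-L1 and slows its clearance, so complexes accumulate. Pembrolizumab binds PD-1, which fits the flat readings, although we have only one such patient. We therefore read the rise as target engagement, which can occur whether or not tumours shrink. Next, we would deplete IgG from paired sera with protein G, expecting the extra PD-L1 to disappear with it.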